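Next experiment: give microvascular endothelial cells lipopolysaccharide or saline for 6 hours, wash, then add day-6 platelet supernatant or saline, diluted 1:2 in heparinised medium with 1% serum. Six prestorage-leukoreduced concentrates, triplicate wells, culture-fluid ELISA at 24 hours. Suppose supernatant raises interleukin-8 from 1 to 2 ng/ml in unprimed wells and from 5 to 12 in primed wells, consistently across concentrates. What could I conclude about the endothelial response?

Let's draw the four numbers as a square. Supernatant adds 1 ng/ml of interleukin-8 to unprimed wells and 7 to primed wells. If the two treatments simply added, we would expect 6 ng/ml in the combined wells, and we have 12.

Could we be measuring interleukin-8 that came in with the supernatant? Stored concentrates can contain it, but it comes mainly from leukocytes, and these were removed before storage. We would need about 2 ng/ml in the undiluted supernatant to explain even the unprimed rise, far more than is likely in leukoreduced units. More decisively, the same amount goes into primed and unprimed wells, so it cancels when we compare the increments. Even if the whole unprimed rise were carryover, the extra 6 ng/ml would remain. Assaying diluted supernatant without cells would settle that small contribution.

Next we should ask what supernatant supplies that saline doesn't. Its plasma brings soluble CD14 and lipopolysaccharide-binding protein, which could help any lipopolysaccharide left after washing to keep signalling in this low-serum medium. Enough would have to remain to more than double the output. Thorough washing makes that less likely, though plasma itself could also support secretion. Either way, the cells would still be making the extra interleukin-8, so this limits which ingredient we can credit.

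We can therefore conclude that lipopolysaccharide pretreatment increases the endothelial interleukin-8 response to day-6 supernatant, with a combined effect about 6 ng/ml greater than additive, consistent with a two-hit model. We should describe it on that absolute scale, since the fold increases are similar, at 2 and 2.4. To go further and attribute it to something accumulating during platelet storage, we would compare fresh supernatant from the same units and matched plasma.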